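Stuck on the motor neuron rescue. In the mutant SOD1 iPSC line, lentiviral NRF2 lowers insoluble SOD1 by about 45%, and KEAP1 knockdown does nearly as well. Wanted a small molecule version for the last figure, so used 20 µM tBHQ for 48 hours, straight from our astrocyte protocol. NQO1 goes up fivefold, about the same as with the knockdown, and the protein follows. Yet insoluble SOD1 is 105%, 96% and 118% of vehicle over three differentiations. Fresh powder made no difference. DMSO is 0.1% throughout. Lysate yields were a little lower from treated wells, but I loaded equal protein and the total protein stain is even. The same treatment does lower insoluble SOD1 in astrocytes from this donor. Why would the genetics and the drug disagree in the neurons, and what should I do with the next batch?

At 20 µM, tBHQ is probably stressing the neurons enough to cancel NRF2's benefit, though this needs testing in your motor neurons. It redox cycles, and oxidation promotes SOD1 aggregation. Astrocytes buffer this better, and your lower yields hint at toxicity that equal loading hides.

For the next batch, I'd change compounds:

- Try the noncovalent KEAP1 inhibitor KI696 at about 0.1 to 1 µM, which better mimics knockdown. CDDO-TFEA at 10 to 100 nM is an alternative.
- Compare tBHQ at 2, 5 and 20 µM, reading NQO1, neuron counts and insoluble SOD1. Add JUN mRNA at 8 hours to detect stress independent of NRF2. At matched NQO1 induction, choose the compound that leaves JUN and survival unchanged.
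- Add 20 µM tBHQ to KEAP1 knockdown neurons. Losing the rescue would show that the drug opposes it.

If the rescue survives, extend a tolerated dose to five to seven days, since the genetic treatments probably had longer to act, and stain for NQO1 to confirm that the induction is neuronal.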